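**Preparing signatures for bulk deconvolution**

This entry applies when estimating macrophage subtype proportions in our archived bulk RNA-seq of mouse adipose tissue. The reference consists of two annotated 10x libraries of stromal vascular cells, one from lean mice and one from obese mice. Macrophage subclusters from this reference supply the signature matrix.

Keep Cmss1, Cdk8, Gm42418 and Malat1 out of both variable features and signatures. Conventional filters miss the first two, which can increase library-wide and create false subtypes.

1. Compare libraries within every major cell type, because artifacts recur in unrelated cells.
2. Flag changes exceeding twofold in one direction throughout, since fixed lists are incomplete.
3. Exclude unrelated hits before PCA, but spare coherent programs, which may reflect obesity.
4. Cluster with and without the exclusions before deriving signatures, because support for these genes is observational and some datasets are unaffected.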